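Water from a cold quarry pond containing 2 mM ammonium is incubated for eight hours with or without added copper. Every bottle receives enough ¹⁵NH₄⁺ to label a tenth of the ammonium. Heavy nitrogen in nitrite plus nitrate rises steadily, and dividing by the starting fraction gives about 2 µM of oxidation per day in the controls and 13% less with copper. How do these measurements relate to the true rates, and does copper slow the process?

The ammonium pool is 2,000 µM, enormous beside the few micromolar that such water might process daily. Following the label shows why this matters.

Let R be the oxidation rate, F ammonium's ¹⁵N fraction, and P the concentration of ¹⁵N in the products. Each oxidized atom is heavy with probability F, so dP/dt = R × F. For constant R over a duration T, integration gives:

R = ΔP / (T × time-averaged F).

Substituting the initial fraction, F₀, thus multiplies the true rate by (time-averaged F / F₀). In ammonium-poor water with active recycling, this factor can fall well below one and differ between treatments, imitating inhibition.

Now add regenerated, unlabeled ammonium G to a pool A. The fraction becomes approximately F₀ × A/(A + G). Here, even an ample G of 10 µM leaves F at 99.5% of F₀, which cannot generate a 13% gap.

The expression consequently reduces to the familiar R = ΔP/(T × F₀). The calculated rates stand, and if the difference holds against variation among bottles, copper slowed ammonia oxidation.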